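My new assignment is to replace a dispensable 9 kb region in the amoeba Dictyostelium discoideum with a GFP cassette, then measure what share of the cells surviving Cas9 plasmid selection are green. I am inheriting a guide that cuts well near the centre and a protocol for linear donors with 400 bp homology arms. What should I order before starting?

My arms will lie 4.5 kb from the cut. In Plasmodium knowlesi, editing among survivors fades only gradually over such distances, and using 800 bp arms instead of 400 bp recovers much of the loss, though cloning is still needed. That isn't established for amoebae, so I should check before trusting either length. I'll build both linear GFP donors at my real deletion boundaries and use the same guide and cell batch. I'll count green cells after recovery from selection, since free donor can glow earlier, then clone from the better culture.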